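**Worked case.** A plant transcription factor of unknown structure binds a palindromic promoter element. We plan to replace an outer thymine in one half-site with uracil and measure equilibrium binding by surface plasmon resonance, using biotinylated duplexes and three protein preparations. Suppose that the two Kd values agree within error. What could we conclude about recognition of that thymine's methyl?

The inference would rest on an outcome surviving the loss of one component. Outcomes can survive because the component was idle, or because something filled the gap. A soil bacterium deprived of the first enzyme for an antibiotic can go on protecting roots, probably because its surroundings supply the missing intermediate.

Here the gap would be in binding energy, and the factor might fill it by gripping a distorted helix. Calling the methyl unrecognised would then underestimate its role in the native complex. One phage repressor appears to behave this way, though whether the plant protein does must be tested.

We could conclude only that the substitution has little net effect on affinity, since an unchanged uracil Kd does not exclude methyl recognition. To go further, compare C:G with 5-methyl-C:G at the same position. Also footprint end-labelled thymine, uracil and methylcytosine duplexes of about 60 base pairs with DNase I, both free and saturated. Differences confined to the bound lanes reveal an altered complex. Rescue by methylcytosine with a normal footprint supports recognition. An important contact becomes unlikely only if neither pair differs in affinity, binding remains specific and the footprints agree.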